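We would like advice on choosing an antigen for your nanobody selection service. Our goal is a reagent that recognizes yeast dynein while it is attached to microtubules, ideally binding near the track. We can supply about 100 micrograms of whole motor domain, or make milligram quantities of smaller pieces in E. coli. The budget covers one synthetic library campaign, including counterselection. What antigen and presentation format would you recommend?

We recommend the yeast microtubule-binding domain (Dyn1 3097 to 3220), grafted onto the coiled coil of seryl-tRNA synthetase without flexible linkers. This should favor the track-bound conformation, targets the region you want, and can be made in E. coli. To include stalk epitopes, instead fuse 3019 to 3309 (the 85:82 register) and lock it in strong binding with a K3077C/A3250C disulfide, keeping all buffers non-reducing.

Please supply about 1 mg, purified by gel filtration, with a single biotin on the carrier so that the domain faces outward on streptavidin beads. Confirm that it pellets with microtubules first, aiming for a Kd near 1 µM. We would also need 1 to 2 mg each of carrier alone, including its coiled coil, and a low-affinity fusion (3015 to 3309). Copy these boundaries exactly, since four residues switch the register.

We would run three or four rounds, reducing antigen from about 500 to 20 nM and counterselecting against carrier and beads. Counterselect against the low-affinity fusion only if state specificity is essential, since that discards useful binders. Otherwise, keep it for screening.

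The main risk is selecting nanobodies against the tubulin-binding face, which is hidden on the track. We would therefore screen about 96 clones for recruitment to fusion-decorated microtubules, rejecting those that bind bare microtubules or displace dynein. If competitors dominate, an archived early pool can be reselected on decorated microtubules after depletion on bare ones.

Save your 100 µg of motor domain for validating finalists by TIRF, and check motility as well, because a nanobody that stabilizes tight binding may stall dynein.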